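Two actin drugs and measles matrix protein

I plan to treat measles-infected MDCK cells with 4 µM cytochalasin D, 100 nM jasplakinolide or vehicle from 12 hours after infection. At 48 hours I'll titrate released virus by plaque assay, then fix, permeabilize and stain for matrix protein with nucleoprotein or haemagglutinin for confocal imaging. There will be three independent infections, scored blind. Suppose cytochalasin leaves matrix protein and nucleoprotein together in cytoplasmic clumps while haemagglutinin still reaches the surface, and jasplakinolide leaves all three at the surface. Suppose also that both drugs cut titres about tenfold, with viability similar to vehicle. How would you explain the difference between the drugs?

These drugs perturb actin in opposite ways. Cytochalasin D caps barbed ends and disrupts the filament network, while jasplakinolide stabilizes filaments and suppresses their turnover. Similar drops in titre can therefore come from blocks at different steps.

With 36 hours of treatment, I would consider whether the clumps reflect a wider collapse that includes microtubules, which also help move viral nucleocapsids. Neither drug targets tubulin, though, and any secondary damage would have to be severe enough to strand matrix protein and nucleoprotein while sparing viability and haemagglutinin delivery. Surface haemagglutinin doesn't prove that microtubules are intact, but it argues against general transport failure. Some rearrangement as cells change shape is plausible, but it is unlikely to be the main cause.

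Drug carried into the plaque assay could also lower titres, but serial dilution should take it well below active concentrations, and it wouldn't explain the different staining patterns.

The best explanation is that measles needs actin at two stages. Intact filaments are needed to deliver matrix protein and nucleocapsids to the plasma membrane, or retain them there, so cytochalasin leaves them together in the cytoplasm while haemagglutinin arrives independently through the secretory pathway. Stabilized filaments still support that delivery, so all three reach the surface with jasplakinolide, but a later step in assembly, budding or release needs actin turnover. Titres alone won't say whether jasplakinolide yields fewer particles or less infectious ones, which you could distinguish by comparing pelleted nucleoprotein in the supernatant with plaque counts.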